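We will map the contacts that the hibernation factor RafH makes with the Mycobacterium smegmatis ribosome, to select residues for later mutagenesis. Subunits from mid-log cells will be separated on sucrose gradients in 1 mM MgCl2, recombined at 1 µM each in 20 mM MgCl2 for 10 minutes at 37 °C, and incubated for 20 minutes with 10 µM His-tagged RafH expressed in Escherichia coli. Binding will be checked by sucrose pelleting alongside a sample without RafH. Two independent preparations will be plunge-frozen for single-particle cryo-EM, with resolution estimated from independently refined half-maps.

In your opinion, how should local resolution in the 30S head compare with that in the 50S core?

Let's start with what sets local resolution: how reproducibly each region sits relative to the rest of the particle. The 50S core is a large, rigid mass of RNA that dominates alignment. The 30S body rotates against it, and the head swivels and tilts on a narrow neck, so we accumulate two levels of motion. RafH should restrain some of this by binding between head and body, but is unlikely to freeze it.

We might worry that separating subunits in 1 mM magnesium and adding recombinant protein leaves the 30S in a conformation unlike cellular hibernation. Low magnesium can disturb the decoding region, but warming in 20 mM magnesium and joining the 50S favour the active fold, and we allow 30 minutes altogether. To reverse our ranking, the preparation would have to disorder the 50S core or make the head equally rigid. Neither is likely, and any residual misfolding would blur the head further.

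Incomplete occupancy could also mix head positions. Tenfold excess RafH helps, although pelleting shows binding rather than saturation. We can separate empty particles by classification, and leftover ones would again widen the gap.

So we should expect poorer local resolution in the 30S head than in the 50S core in both preparations. As a rough estimate, a core at 2.5 to 3 Å might accompany a head at 3.5 to 5 Å, worst at the beak. Focused classification and local refinement should narrow that gap, and we should choose residues for mutagenesis where the interface density actually resolves side chains.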